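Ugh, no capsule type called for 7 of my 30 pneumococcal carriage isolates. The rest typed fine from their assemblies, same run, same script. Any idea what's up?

They may well have no capsule to type. Nonencapsulated pneumococci are common in carriage, and so are lookalikes such as Streptococcus pseudopneumoniae and S. mitis. Seven of 30 is on the high side, though, so the other real candidate is an assembly break in the capsule locus, which is flanked by repetitive insertion sequences.

The quickest check is to run the raw reads through SeroBA or PneumoCaT, with a couple of your typed isolates as controls. If a serotype appears, the assembly was the problem and you can use the read-based call. Check depth too, and resequence anything below about 30x that still fails. An assembly well above 2.0 to 2.2 Mb suggests a mixed culture, which needs repurifying from a single colony.

For those still untyped, confirm the species by uploading the assemblies to Pathogenwatch, then look between dexB and aliA. Finding pspK, or aliC and aliD, in place of the capsule genes identifies a nonencapsulated lineage, while a partly deleted locus suggests a strain that has lost its capsule. Report those as nontypeable pneumococci, and remove any other species from your pneumococcal denominator.

If the locus looks intact but still gets no call, it may be a variant missing from your database. Update that, then fall back on Quellung or latex agglutination, or a reference laboratory.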